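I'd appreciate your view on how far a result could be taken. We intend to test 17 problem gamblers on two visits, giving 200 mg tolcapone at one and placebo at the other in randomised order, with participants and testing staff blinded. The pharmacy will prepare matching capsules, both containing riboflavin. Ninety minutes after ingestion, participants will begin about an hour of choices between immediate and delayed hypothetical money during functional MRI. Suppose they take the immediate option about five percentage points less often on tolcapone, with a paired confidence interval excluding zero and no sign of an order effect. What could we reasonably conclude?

Tolcapone inhibits catechol-O-methyltransferase, an enzyme particularly important for clearing dopamine in the prefrontal cortex. Plasma levels peak at roughly two hours, so your task falls within the period of drug action. The crossover compares each participant with themselves, removing stable differences in impatience, and randomised order separates treatment from practice.

The comparison could be biased if participants recognised the drug and then chose as they thought they should. However, a single 200 mg dose usually produces little noticeable sensation, unlike a stimulant or sedative. Its most recognisable sign is a stronger yellow colour in the urine, and the riboflavin in both capsules masks that by colouring the urine at both visits. The capsules match, and the staff are blinded too. For expectation to explain the result, enough participants would have to identify the active visit despite these measures and also believe that it called for more patient choices. That is unlikely here.

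You could therefore reasonably conclude that acute tolcapone causes a modest reduction in the choice of immediate rewards in problem gamblers, by about five percentage points on this task, consistent with less steep delay discounting. Report the paired confidence interval alongside that figure, since 17 participants will establish the direction better than the exact size. The finding concerns hypothetical monetary choices after one dose, and it would justify a longer study asking whether treatment reduces gambling itself.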